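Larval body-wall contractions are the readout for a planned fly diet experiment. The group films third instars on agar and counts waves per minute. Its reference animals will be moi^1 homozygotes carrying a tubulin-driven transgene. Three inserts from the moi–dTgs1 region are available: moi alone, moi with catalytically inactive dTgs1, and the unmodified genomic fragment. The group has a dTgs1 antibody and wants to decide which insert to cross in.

The choice follows from counting sources of working protein. Moi and dTgs1 act independently but are translated from one transcript, and moi^1 leaves only about half the usual dTgs1. The mechanism is unsettled.

With wild type set to 1, active dTgs1 is approximately 0.5 + x, where x is the active enzyme supplied by the insert. For moi alone, x is zero. For the inactive version, x is also zero, whatever its band looks like on a blot. Only the unmodified fragment makes x positive.

Once Moi is replaced, half the dTgs1 supports survival, but expect fewer contractions and some adults with unexpanded wings. Since apparent impairment equals reference rate minus experimental rate, every wave missing from the reference shrinks that difference. Cross in the unmodified fragment.

To verify it, blot several independent samples of control, mutant and rescued larvae before the mutants die. Calculate dTgs1 over loading signal, divide by the control quotient, and look for recovery to about 1. Compare contraction rates with wild type of the same background, and inspect the wings of every emerging adult. If x might be excessive, compare wild-type flies bearing zero, one and two copies, controlling for insertion site.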